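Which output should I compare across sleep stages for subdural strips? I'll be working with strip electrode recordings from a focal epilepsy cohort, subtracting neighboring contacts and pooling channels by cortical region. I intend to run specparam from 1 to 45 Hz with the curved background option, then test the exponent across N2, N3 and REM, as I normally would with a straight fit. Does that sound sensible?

The curved option changes what "exponent" means. It now describes the falloff above a knee, and in regional bipolar intracranial data it is practically the same across your three stages. The separation you're used to belongs to the straight-line exponent, which also responds to the knee's position.

Take the knee parameter k and exponent χ from each fit and compute k^(1/χ). This knee frequency is clearly lowest in N3. For simply sorting stages, your usual straight fit does roughly as well. If you keep the curve, test knee frequency and include both exponents in your report.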